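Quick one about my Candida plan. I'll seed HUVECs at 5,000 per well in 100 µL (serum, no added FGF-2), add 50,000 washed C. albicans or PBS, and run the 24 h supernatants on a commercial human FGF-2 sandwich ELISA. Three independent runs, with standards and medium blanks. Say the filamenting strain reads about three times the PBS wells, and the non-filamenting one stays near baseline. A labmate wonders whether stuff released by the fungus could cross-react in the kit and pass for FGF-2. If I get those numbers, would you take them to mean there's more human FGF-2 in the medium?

For your labmate's explanation to work, something from the fungus would have to bind the capture antibody, stay on through the washes and then bind the detection antibody too. Candida has no FGF-2 homologue, and there's no particular reason for its mannans, glucans or secreted proteins to bridge two antibodies raised against the human protein. The non-filamenting wells also contain plenty of fungal material yet read near baseline, so the mimic would have to be peculiar to the filamenting strain. That is a lot to ask of a chance interaction. If fungal proteases did anything, they would more likely degrade FGF-2 and lower the reading.

Meanwhile, there's a very ordinary route to a real increase. HUVECs hold FGF-2 inside the cell and on their surrounding matrix, and release it when stressed or injured. Hyphae invade and damage endothelium far more effectively than yeast cells do, and ten fungi per seeded cell for 24 hours gives them ample opportunity. Serum background is shared by all the wells and shows up in your medium blanks. The ELISA measures what has reached the medium, whether by export or leakage, so I'd describe the result as FGF-2 release.

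If the readings fall within your standard curve and repeat across the three runs, then yes, I'd take them to mean that there is about three times as much human FGF-2 in the medium with the filamenting strain.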